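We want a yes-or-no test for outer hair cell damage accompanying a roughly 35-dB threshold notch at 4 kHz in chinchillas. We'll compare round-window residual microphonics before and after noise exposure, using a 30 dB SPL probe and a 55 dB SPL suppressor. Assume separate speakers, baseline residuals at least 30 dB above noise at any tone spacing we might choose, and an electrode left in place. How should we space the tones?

**Best answer:** A residual combines many cells, and combined signals can understate their parts. A kidney cell extract, for instance, can conceal excess signaling confined to one cell-cycle phase. In the cochlea, closely spaced tones select cells whose currents are out of phase and largely cancel, leaving a residual about 18 dB below the probe-alone response. That hurts when it leaves no room to see a further fall.

You have at least 30 dB of room, and such a notch lowers the residual by roughly 15 dB. Close and wide spacings detect this damage similarly, so a larger signal would give the same verdict. Use the customary pair, a 4-kHz probe with the suppressor 40 Hz below it, and compare each ear with its baseline.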